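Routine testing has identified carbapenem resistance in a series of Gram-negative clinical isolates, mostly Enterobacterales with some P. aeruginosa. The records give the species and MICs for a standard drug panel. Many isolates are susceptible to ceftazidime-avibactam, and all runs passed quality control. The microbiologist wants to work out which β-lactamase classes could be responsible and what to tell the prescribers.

Run PCR or a lateral flow assay for NDM, VIM and IMP on every isolate, whatever its species, before ceftazidime-avibactam is given.

The need follows from how an MIC is produced. Avibactam leaves metallo-β-lactamases (MBLs) untouched, so a carrier should grow, provided that its gene works and its enzyme has zinc. Media may contain only about 0.02 mM zinc, apparently insufficient for some strains. Analyzers and microdilution can therefore both return ≤8/4 mg/L for an active producer while controls pass. The remaining steps follow from those two conditions.

1. Susceptibility only shifts the odds. Pending results, favor KPC, OXA-48-like enzymes, or ESBL or AmpC with porin loss in Enterobacterales, but leave class B open.
2. Finding an MBL makes the susceptible result unreliable, so alert the prescribers. Treatment response remains uncertain because tissue can be zinc-poor too.
3. Examine enzyme function when gene and MIC conflict, or when direct assays are unavailable. Incubate 10 µg meropenem disks in broth suspensions with and without 5 mM EDTA for four hours, then overnight on a susceptible E. coli lawn. If the EDTA-free test shows carbapenemase activity, calculate the zone with EDTA minus the zone without. A difference of at least 5 mm indicates an MBL, although an accompanying serine carbapenemase can hide it. Sequence inactive carriers for broken genes.
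4. Examine zinc only for active enzymes. Repeat MICs in replicate, unsupplemented and with several zinc sulfate additions spanning 0.07–0.17 mM, including control strains and growth controls. Resistance often appears, but its absence does not exclude an MBL. The evidence covers few strains and systems. Keep these unvalidated media out of routine reporting, as they may distort other drugs' results.
5. Calculate the local miss rate as susceptible carriers divided by all carriers, genotyping regardless of MIC. Depending on the collection, expect up to about a tenth in P. aeruginosa and from none to nearly a quarter in Enterobacterales. The highest rates remain unexplained.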